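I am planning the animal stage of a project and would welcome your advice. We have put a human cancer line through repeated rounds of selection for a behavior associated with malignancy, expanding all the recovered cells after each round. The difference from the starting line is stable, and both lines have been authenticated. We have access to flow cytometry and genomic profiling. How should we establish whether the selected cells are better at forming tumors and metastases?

The usual design compares tumor growth between the two lines, but it cannot reveal which cells grew. Enrichment leaves parental-like cells behind, and the animal applies its own selection. Those cells can produce nearly all the lesions despite a stable phenotype and correct authentication. The essential comparison is therefore between the selected cells' share going in and their share coming out.

1. Find a heritable marker before injecting. Compare the lines by DNA content and copy number, sorting distinct peaks before profiling because bulk DNA blurs mixtures. If nothing separates them, consider barcoding characterized clones.

2. Measure each population's fraction in the actual injection batch. Identify peaks by DNA index, which is the G1 position divided by that of diploid human lymphocytes. Ignore shifts within the coefficient of variation, roughly 2–4%. Near-tetraploid G1 cells can overlap parental G2/M, so exclude doublets and look for their own G2/M peak at double the signal.

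3. Collect unfixed tissue from every tumor, recurrence and accessible metastasis. Freeze some for DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, pass the nuclei through 50 µm mesh, and stain with DAPI.

4. Exclude mouse stroma, which peaks below human lymphocytes. Divide each population's count by the total human tumor nuclei, and compare that fraction with the inoculum, lesion by lesion.

5. Check descent with a second marker, because ploidy can shift. An amplification unique to parental-like cells, if found in tumors, favors their outgrowth over chromosome loss by the selected cells.

Credit growth and spread only to populations you recover. If the selected cells dwindle, they were at a disadvantage in that mixture and host. To test their ability alone, purify them, retest the trait and inject them separately. Evidence on how often takeover occurs is thin, so let these measurements decide for your line.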